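Dear student,

Replace one outward-facing glutamate in the acid-sensing channel ASIC3, and the drug amiloride stops shifting the pH at which the channel desensitizes. It looks as though you have removed a binding site. But the mutant behaves abnormally without any drug, so you may have damaged desensitization itself.

In the kinase Fes, mutating a pocket that grips partner proteins lowers activity. The mutation also disturbs a surface that switches on the catalytic domain, which possibly explains some of the loss. In each case, the intended target gets the blame for everything the mutation does. I thought of both when I read your plan.

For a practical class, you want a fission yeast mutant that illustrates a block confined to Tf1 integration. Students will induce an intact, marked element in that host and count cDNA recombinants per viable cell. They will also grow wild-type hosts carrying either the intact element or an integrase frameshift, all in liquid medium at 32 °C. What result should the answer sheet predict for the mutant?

It is tempting to write "the same as the frameshift". That assumes an alteration has just one consequence, whereas a molecule's jobs depend on shared parts and often fail together.

Here catalysis is the intended target, as binding was above. The unintended casualty is integrase's separate ability to promote recombination, possibly by protecting cDNA. Unlike those point mutations, the frameshift removes the whole protein, so a smaller change can separate the two jobs. Your host mutant should keep the protein's help, and predicting the frameshift value would teach students to accept an additional defect as a pure integration block.

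Predict about 67% of wild-type recombination, the level for stable but catalytically dead integrase, against about 45% for the frameshift. Before the class, measure your own baseline with several active-site substitutions, checked for lost integration and normal protein. Choose a host near their mean, with normal Gag and integrase levels. One that merely matches the frameshift is a third short and cannot serve as your example.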